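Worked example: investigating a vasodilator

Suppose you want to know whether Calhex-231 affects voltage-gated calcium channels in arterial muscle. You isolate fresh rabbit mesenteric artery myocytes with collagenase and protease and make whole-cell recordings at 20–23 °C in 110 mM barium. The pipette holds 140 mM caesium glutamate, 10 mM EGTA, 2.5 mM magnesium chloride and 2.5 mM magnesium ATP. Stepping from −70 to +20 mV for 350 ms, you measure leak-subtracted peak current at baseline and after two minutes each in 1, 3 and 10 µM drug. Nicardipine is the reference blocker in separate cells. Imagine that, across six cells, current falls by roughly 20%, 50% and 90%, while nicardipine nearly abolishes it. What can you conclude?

Let's imagine that we report channel inhibition and turn out to be wrong, even though nicardipine worked perfectly. Where could the error have entered? Concentration rises with time in every cell, and calcium currents can run down as the pipette dialyses the cytoplasm. Nicardipine in separate cells identifies the current as mainly L-type, but it cannot tell us whether an untreated current would have lasted.

So how much rundown would we need? We would have to lose 90% in about six minutes, consistently across six cells. Yet we have magnesium ATP supporting the channels, 10 mM EGTA and barium limiting calcium-dependent inactivation and proteolysis, and room temperature slowing deterioration. A loss of roughly 10 to 20% is plausible under those conditions, while near-total loss is unlikely. If we allow a steady 20% decline, untreated currents at our three readings would be 93%, 87% and 80% of baseline. We observed 80%, 50% and 10%, so the corrected inhibition is about 14%, 42% and 88%. Our potency estimate moves a little, and the conclusion survives.

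Could we instead be seeing an outward current that cancels the inward one? It would have to grow nearly as large as the barium current and escape leak subtraction. With caesium inside and 110 mM barium outside suppressing potassium channels, there is no good candidate.

We can therefore conclude that Calhex-231 inhibits the predominantly L-type current in these myocytes in a concentration-dependent way, with half-inhibition at roughly 3 µM under these recording conditions. That offers a plausible mechanism for vasodilation. A vehicle time course and washout would refine the number, which may differ at physiological calcium, temperature and membrane potential. We haven't yet shown whether the drug binds the channel itself or acts through an intermediate.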